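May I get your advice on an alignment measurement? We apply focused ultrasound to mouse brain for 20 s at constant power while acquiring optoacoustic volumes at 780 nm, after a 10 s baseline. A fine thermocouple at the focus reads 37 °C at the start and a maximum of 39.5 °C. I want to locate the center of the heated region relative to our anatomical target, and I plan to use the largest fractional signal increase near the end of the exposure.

Optoacoustic amplitude is proportional to the Grüneisen parameter, absorption and local fluence multiplied together, so it follows temperature as long as the optical factors hold steady. That condition fails when brain coagulates. Scattering then increases, probably shading the core, and the focal signal can fall during heating. In that situation you would look for interrupted heating curves in shells around the focus.

Your focus reaches only 39.5 °C for a matter of seconds, which is far too mild to coagulate it. Go ahead with the largest increase.

Calculate (S − B)/B for each voxel, where S is the signal and B the baseline median. Mask voxels whose baseline is close to noise, average the final two seconds of sonication, and smooth lightly. Take the centroid of the strongest increase and measure its offset from your target. If the map is noisy, average repeated exposures with full cooling between them.

Reports on how this signal behaves vary between labs, so confirm that your focal trace rises and recovers with the thermocouple reading while unheated tissue stays flat.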